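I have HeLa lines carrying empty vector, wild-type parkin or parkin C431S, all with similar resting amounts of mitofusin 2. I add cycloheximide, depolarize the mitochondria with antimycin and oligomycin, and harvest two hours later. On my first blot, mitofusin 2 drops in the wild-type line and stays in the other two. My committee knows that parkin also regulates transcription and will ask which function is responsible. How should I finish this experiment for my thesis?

Your committee's question would be hard to answer if you were comparing steady protein levels in cells that were still making the target. C431S can lose transcriptional repression as well as ligase function, so recovery in such an experiment could reflect restored synthesis. Active parkin carrying a nuclear export signal would then be a better way to separate the functions.

However, you add cycloheximide before triggering the loss. With translation blocked, you are following protein that already exists, and lowering its mRNA cannot make it disappear faster. Keep your three lines and complete a standard chase.

1. Confirm that wild type and C431S are expressed at comparable levels. Check that your cycloheximide dose stops translation, for example by puromycin incorporation.

2. Give every dish cycloheximide, followed by either the depolarizing drugs or vehicle. Use a membrane-potential dye to verify similar depolarization across lines.

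3. Harvest at 0, 30, 60, 90 and 120 minutes, checking that the cells remain viable. Prepare whole-cell lysates in denaturing buffer so that movement into an insoluble fraction does not resemble destruction.

4. Normalize mitofusin 2 to total protein and then to that line's starting value. If decay is roughly exponential, plot the natural logarithm of the remaining fraction against time. The slope is −k, and the half-life is ln(2)/k.

5. Include wild-type dishes treated with a proteasome inhibitor. Examine the higher bands too, because ubiquitination alone can deplete the unmodified band.

6. Repeat on separate days and compare the decay rates.

If loss is faster with wild type than with either control, and proteasome inhibition preserves the protein or its modified forms, you can report proteasomal degradation that depends on parkin's catalytic activity.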